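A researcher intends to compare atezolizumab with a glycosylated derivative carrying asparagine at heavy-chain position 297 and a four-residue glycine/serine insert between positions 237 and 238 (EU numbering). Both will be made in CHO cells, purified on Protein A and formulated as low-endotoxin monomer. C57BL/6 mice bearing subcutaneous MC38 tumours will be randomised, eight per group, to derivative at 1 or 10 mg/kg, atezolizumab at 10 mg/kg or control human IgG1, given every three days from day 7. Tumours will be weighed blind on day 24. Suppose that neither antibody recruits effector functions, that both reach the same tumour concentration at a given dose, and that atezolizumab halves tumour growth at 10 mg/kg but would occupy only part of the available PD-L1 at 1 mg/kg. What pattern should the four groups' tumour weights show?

I'll follow the antibody from the CHO cell to the tumour. Restoring asparagine 297 lets the derivative acquire the Fc glycan that atezolizumab lacks. Protein A binds at the CH2–CH3 junction, away from the insert, and captures either version. Formulation as low-endotoxin monomer leaves behind the aggregates and contaminants that might otherwise distinguish them. The glycan could ordinarily restore Fc receptor engagement, but neither antibody recruits effectors here, so both must work by blockade.

Once injected, some antibody is taken up through PD-L1 in normal tissues, since atezolizumab recognises the mouse protein. Some may also be cleared by anti-human antibodies over the 17 days. These losses would matter most at 1 mg/kg and could push that group towards control. They cannot separate the two high-dose groups, though, given equal tumour concentrations.

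At the tumour, I wonder whether the insert changes PD-L1 binding. It sits where the lower hinge meets CH2, below the hinge disulfides and far from the unchanged variable domains. It could slightly alter Fc positioning, but should barely affect the binding sites or their reach. To change the high-dose result, it would have to weaken a very tight interaction enough to lower occupancy appreciably, probably by severalfold or more. I see no good reason for four flexible residues there to do that.

Equal exposure and binding should therefore give equal blockade, and I expect control IgG1 tumours to be heaviest, with both 10 mg/kg groups lightest and similar to each other, at roughly half the control weight. The derivative at 1 mg/kg should most likely fall between them because it blocks only part of the PD-L1. Occupancy need not translate linearly into weight, and with eight mice that group may not separate clearly from control. Restoring glycosylation should confer no advantage at the matched dose.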